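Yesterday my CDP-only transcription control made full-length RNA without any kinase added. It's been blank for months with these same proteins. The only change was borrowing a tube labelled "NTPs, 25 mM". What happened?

The borrowed tube almost certainly contains CTP. "NTPs" normally means a mix of ATP, GTP, CTP and UTP, so the polymerase had everything it needed without any kinase. Your proteins are probably fine.

Ask the owner what's in it, then repeat the control with your own separate ATP, GTP and UTP stocks plus CDP. Alongside it, run the borrowed mix with no CDP. If your own stocks give a blank and the borrowed mix still makes full-length RNA, that settles it. A reaction with your stocks plus CTP will confirm that the blank isn't just failed transcription.

If the tube was meant to be a custom mix lacking CTP, that same result means it's contaminated or mislabelled, and I'd stop using it for this assay. In the less likely event that your usual recipe now makes RNA too, replace any working stocks the borrowed mix could have reached, starting with the CDP, buffer and water.

Repeat any kinase samples from yesterday that received the mix, since their signal didn't depend on CDP conversion. For future runs, make your own ATP/GTP/UTP premix, freeze it in small aliquots and label it "no CTP". If you've run out, buy the nucleotides individually and check each new lot in this control, because even slight CTP contamination can raise the baseline.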